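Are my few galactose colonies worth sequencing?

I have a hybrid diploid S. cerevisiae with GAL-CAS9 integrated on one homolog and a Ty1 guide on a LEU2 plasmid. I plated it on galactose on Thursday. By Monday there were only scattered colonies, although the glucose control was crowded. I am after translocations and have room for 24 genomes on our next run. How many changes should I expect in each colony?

Writing these off as uncut escapers would discard useful clones. Most will indeed lack CAS9, but cutting probably caused that loss, through chromosome loss or loss of heterozygosity, while altering other sites too. Expect roughly three changes each, excluding aneuploidy, with about half being structural. Cure the guide plasmid, genotype CAS9, and sequence the negatives too, scoring the selected CAS9-removing event separately. Treat this run as a pilot, since the estimate is thinly supported. In future, give two to four hours of galactose, then glucose, for a similar yield with far less death.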